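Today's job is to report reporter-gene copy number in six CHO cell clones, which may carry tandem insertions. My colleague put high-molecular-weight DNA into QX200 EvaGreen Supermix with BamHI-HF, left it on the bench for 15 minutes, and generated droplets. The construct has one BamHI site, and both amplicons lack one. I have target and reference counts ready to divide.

A quick ratio could score a whole array as one copy, since linked repeats share a droplet and BamHI-HF may barely cut in this mix at room temperature. Evidence across mixes is thin, so I will test ours.

I will incubate 22 µL reactions containing 1× supermix, 5.5 U of enzyme and 140 ng of DNA for 15 minutes, at room temperature and at 37 °C. On a gel, I will compare both with uncut DNA and a digest in the enzyme's buffer. Then I will rerun using whichever condition matches the digested smear, probably 37 °C, and confirm counts against predigested DNA.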